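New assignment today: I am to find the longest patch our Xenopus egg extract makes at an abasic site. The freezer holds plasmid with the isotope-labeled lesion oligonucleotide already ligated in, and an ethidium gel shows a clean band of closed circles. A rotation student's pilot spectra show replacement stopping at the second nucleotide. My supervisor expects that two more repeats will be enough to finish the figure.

Repeats would only reproduce what this DNA permits. Nothing supercoiled it after ligation, so it is relaxed, and the ethidium band proves only closure. Relaxed templates can mask the longer patches that make up over half of egg extract products on supercoiled ones. I'll divide the stock, treat one portion with gyrase plus ATP at 37°C for roughly three hours, and mock-treat the other. After phenol extraction, precipitation and a chloroquine gel, they go into matched reactions. This effect isn't widely tested, but until I've checked, our cutoff applies only to relaxed DNA.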